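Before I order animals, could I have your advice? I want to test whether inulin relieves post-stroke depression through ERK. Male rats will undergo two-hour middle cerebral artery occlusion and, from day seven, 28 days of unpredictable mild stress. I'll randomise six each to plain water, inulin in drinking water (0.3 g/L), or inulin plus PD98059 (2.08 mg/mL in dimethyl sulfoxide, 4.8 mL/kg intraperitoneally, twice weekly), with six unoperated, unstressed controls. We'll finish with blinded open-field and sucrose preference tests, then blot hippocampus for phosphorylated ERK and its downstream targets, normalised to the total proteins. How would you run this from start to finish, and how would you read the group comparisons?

Let's convert the doses first. The injection delivers 10 mg/kg PD98059, but also about 5.3 g/kg of neat DMSO, or 1.2 mL in a 250 g rat, roughly eight times. That is around half the acute lethal dose, as a rough guide. We should expect pain, peritoneal injury, haemolysis and possibly deaths. Only the inhibitor group receives it, and sick rats move less and take less sucrose. We could therefore see an apparent reversal of inulin's benefit without any role for ERK.

Next, at roughly 30 mL of water daily, each rat gets 9 mg of inulin. That is tiny beside the gram or more of fibre in its chow, so a negative result would say little.

Before ordering the full cohort, we should pilot inulin at roughly 10–50 g/L and a tolerated, low-DMSO inhibitor formulation, or intracerebroventricular delivery, confirming that hippocampal phosphorylated ERK falls. We then record baseline sucrose preference, perform the occlusions with allowance for losses, and randomise on day seven, balancing neurological scores. We need four stroke-plus-stress groups: water or inulin, each with vehicle or inhibitor, alongside the healthy reference. We track weight and intake through the 28 days, test behaviour away from injection times with no inulin in the test bottles, and collect hippocampi at a fixed interval after dosing.

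Inulin plus vehicle outperforming water plus vehicle would show benefit. We would infer ERK involvement if inulin raises phosphorylation and the inhibitor shrinks that behavioural benefit, beyond simply lowering both groups' scores. As currently written, the inhibitor comparison cannot separate ERK blockade from solvent toxicity.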